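In mice stressed on proestrus, flat evening luteinizing hormone (LH) and an empty ampulla the next morning do not establish that ovulation failed. Most stressed mice without a detected surge have no oocytes anywhere in the oviduct, but an occasional one has oocytes beyond the ampulla. Opening only the ampulla scores that animal as blocked.

This rests on very few animals of one strain, given five hours of stress combining a new cage, restraint and predator odor, and whole cohorts can show none. Unstressed, untreated mice have their oocytes in the ampulla, even after repeated tail bleeding. Other strains, stressors and treatments that might shift ovulation are open cases, so check those too.

The cause is unknown. The mice may have ovulated early, or stress may have sped transport after normally timed ovulation. Frequent sampling during stress shows no early LH surge, although its absence is not established for the rare affected mice. Position alone cannot tell you when ovulation happened.

A workable way to score ovulation is as follows.

1. Collect both oviducts, with the ovary and a little uterus, about 16 to 17 hours after the expected LH peak. Confirm that unstressed controls collected alongside have cumulus-enclosed oocytes in swollen ampullae.
2. Examine the tissue in buffered saline. Puncture swollen ampullae and count the oocytes.
3. If an ampulla is unswollen or empty, tease open the whole oviduct with fine needles. Record oocyte number and position, and flag damaged oviducts.
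4. Classify each mouse as having ampullary oocytes, oocytes further down, or none detected.
5. Score the surge separately. One workable threshold is the mean plus three standard deviations of proestrous morning LH.

Neither LH nor a smear replaces the search. Stressed mice occasionally have ampullary oocytes without a detected surge, or no oocytes despite LH just above the threshold. An estrous smear reflects estradiol exposure and appears even without ovulation.

If timing matters, the first thing to try is collecting another cohort's oviducts before controls have ovulated. Fresh oocytes at that time indicate early ovulation, but finding none settles little. If you have already opened only the ampullae, report just that no oocytes were found there.

Search the whole oviduct in every cohort, even when previous ones showed nothing beyond the ampulla. Report oocytes further down as a separate class with timing unconfirmed, and score a mouse as having no ovulation detected by collection only when both oviducts are empty throughout.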